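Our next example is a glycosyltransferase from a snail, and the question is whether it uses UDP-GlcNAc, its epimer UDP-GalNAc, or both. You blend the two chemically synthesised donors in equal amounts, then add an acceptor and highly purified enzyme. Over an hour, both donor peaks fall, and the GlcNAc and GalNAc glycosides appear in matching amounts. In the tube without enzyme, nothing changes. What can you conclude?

Look first at where the mixture came from. These donors were made by a chemist and combined with a pipette, so no epimerase was used at any stage.

Why do I care? People often prepare this pair by treating one donor with an epimerase and filtering the reaction. Enough activity can get through to keep the two interconverting. An enzyme that uses just one then pulls both peaks down, and you credit it with a substrate it never touched. With that preparation, you would add fresh donor to the filtrate and watch for epimerisation before believing the result.

Here there is no epimerase to carry over and no filtrate to test. These donors do not epimerise by themselves in ordinary assay buffer, your enzyme is highly purified, and the blank rules out background decay. Each loss also has its own product to account for it.

So read the chromatogram in the usual way. Integrate the peaks, report the conversion of each donor, and conclude that the enzyme accepts both.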